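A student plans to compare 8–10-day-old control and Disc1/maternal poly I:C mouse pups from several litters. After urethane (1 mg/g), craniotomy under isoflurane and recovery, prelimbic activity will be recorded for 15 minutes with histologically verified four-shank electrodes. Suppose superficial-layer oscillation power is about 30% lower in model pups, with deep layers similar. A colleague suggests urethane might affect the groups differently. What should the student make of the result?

If the 30% deficit proved misleading despite correct electrode placement and matched handling, the unseen step would most plausibly be anaesthesia. Every pup receives urethane, so the comparison cannot separate a baseline difference from a different response to the drug. Model pups might, for example, be more deeply suppressed at the same dose per gram.

To explain the result, that extra suppression would have to remove nearly a third of superficial power while sparing deep layers recorded simultaneously in the same animals. Deeper anaesthesia at this age mainly makes already discontinuous activity sparser, which should show across layers. The same applies to residual isoflurane, which also clears quickly, and to cooling or depressed breathing. A selective drug sensitivity of superficial circuits remains possible, but it requires an additional assumption that nothing here supports, and it would itself imply that those circuits differ in the model. Urethane could therefore shift the size of the effect, but is unlikely to create this pattern.

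The existing recordings allow a useful check. Similar burst occurrence and time spent active in deep layers, together with lower superficial power within bursts, would argue further against unequal anaesthetic depth.

The student should read the result as a real reduction in superficial prelimbic oscillatory power in the model pups, and report it as measured under urethane. Unanaesthetised recordings would be needed to establish its size in awake pups, but the group comparison stands without them.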